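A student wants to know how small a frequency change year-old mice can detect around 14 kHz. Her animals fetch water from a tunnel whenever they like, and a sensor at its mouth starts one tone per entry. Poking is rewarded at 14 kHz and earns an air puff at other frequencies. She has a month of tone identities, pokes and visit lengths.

**Which visits could distort her answer?**

Split-second entries probably aren't drinking attempts. Treated as withheld pokes, they boost false alarms, reduce the sensitivity index d′ and exaggerate the threshold.

**How can she deal with them?**

She should plot safe-visit lengths, look for a distinct early peak with almost no pokes, and exclude all visits within that duration range, using the same limit for both tones.

**Should she publish only the filtered result?**

No. Some mice leave immediately because they recognise the punished tone, so she should show thresholds with and without exclusion.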